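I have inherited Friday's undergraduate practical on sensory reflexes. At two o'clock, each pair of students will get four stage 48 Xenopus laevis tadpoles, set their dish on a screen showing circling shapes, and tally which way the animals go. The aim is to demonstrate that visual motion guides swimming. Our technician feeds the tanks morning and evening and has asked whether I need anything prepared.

The request that matters most is to stop food at two on Thursday. Well-fed tadpoles often sit still, leaving students no direction to tally, and with four per dish they cannot afford exclusions. I will ask for a transfer into clean medium then, no meals on Thursday evening or Friday morning, and feeding right after class. Keeping tadpoles fed helps in avoidance training, but this exercise needs swimmers. Since 24 hours is only a rule of thumb, I will rehearse with one dish and check activity and health.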